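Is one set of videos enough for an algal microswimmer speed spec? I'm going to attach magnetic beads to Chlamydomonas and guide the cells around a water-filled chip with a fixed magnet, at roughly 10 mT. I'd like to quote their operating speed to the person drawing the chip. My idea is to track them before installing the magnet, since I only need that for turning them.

Film them with the magnet too. A steering field can alter speed: bull sperm in magnetic caps travel about 1.6 times as fast along their paths in a static 5–10 mT field, with no detectable change in beat rate. That might come from restrained head turning reshaping the beat, or perhaps from reduced wall drag, but either way you need a measurement under operating conditions.

An alga swims very differently from a sperm cell, so I wouldn't assume it gains the same amount, or anything at all. Track about ten cells in your chip with the magnet away, in place and away again, keeping the lighting constant. Three seconds at 500 frames per second, with positions smoothed over about 0.1 seconds, is a reasonable starting point. Calculate both speed along the path and straight-line progress, as faster cells don't necessarily hold a straighter course.

Quote the 10 mT path speed as the operating speed, and have your designer size the channels from field-on progress toward the target.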